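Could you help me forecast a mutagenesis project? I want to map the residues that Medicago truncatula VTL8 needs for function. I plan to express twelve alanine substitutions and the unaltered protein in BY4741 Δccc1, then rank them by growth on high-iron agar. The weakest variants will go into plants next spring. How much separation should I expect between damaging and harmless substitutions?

Expect no useful separation in that strain. Unaltered VTL8 does not rescue BY4741 Δccc1, so harmless and damaging substitutions would both resemble empty vector. It does partially rescue Δccc1 in DY150, a W303 derivative, and your ranking should be built there.

First, obtain DY150 Δccc1 and establish the reference. Transform it with empty pYES2, pYES2 carrying unaltered VTL8, and an Arabidopsis VIT1 control. Include wild-type DY150 with empty vector. Spot fivefold dilutions on synthetic galactose medium without uracil, with and without 5 mM FeSO4. Proceed once VTL8 reproducibly beats the empty-vector mutant, because VIT1 rescue alone does not show that you can detect a VTL.

Next, run the variants with those controls on every plate. A harmless change should resemble unaltered VTL8, which will itself fall short of wild-type yeast. A damaging change should move growth towards empty vector.

Finally, check expression and localisation of the variants that fail, since a missing or misplaced protein also loses rescue. Choose your spring constructs from the DY150 ranking.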